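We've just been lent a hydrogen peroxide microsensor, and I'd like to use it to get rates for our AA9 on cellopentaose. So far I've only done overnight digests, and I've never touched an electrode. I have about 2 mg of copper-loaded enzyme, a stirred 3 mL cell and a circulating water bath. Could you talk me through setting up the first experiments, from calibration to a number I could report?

Measure initial peroxide consumption, checking ascorbate interference first because many sensors respond to it.

1. Polarize the sensor as its manual directs, in 50 mM acetate, pH 5.5, at 30 °C with constant stirring.
2. Calibrate with five 20 µM peroxide additions, checking the stock at 240 nm (43.6 per molar per centimetre). Repeat with 100 µM ascorbate present. If it swamps the signal, try less or a more selective membrane.
3. Record a baseline with 1 mM cellopentaose, 50 µM peroxide and 100 nM enzyme, then start with 100 µM fresh ascorbate.
4. Adjust enzyme until consumption takes a few minutes. Halving it should halve the slope.
5. Run triplicates, plus blanks without enzyme and without substrate.

Subtract the no-enzyme slope, divide by enzyme concentration, and report apparent turnover per second with conditions, including the buffer. Confirm cellopentaose cleavage by HPLC.

If you later work near pH 7, start with MOPS and compare whole curves before using phosphate, which can inactivate some LPMOs early despite a normal initial slope.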